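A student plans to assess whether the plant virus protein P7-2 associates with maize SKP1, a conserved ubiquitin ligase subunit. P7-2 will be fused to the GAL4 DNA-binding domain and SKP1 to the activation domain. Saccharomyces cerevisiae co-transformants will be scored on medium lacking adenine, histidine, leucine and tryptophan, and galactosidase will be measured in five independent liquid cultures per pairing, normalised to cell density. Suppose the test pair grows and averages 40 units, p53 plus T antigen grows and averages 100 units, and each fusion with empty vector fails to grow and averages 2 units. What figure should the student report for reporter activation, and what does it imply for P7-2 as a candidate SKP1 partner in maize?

A two-hybrid reporter switches on when bait and prey bring the two GAL4 domains together, so it measures association in the yeast nucleus. The student should report 40 units, with the standard deviation of the five cultures. This is 20 times the empty-vector background and 40% of the positive control, although that percentage is not a relative affinity.

Could a yeast protein bridge the pair? It would have to bind both fusions, and SKP1 is itself an adaptor that binds partners directly, so direct contact is the simpler explanation. Its conserved yeast partners also have maize counterparts. With selective growth and neither fusion activating alone, P7-2 is a good candidate SKP1 partner in maize.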